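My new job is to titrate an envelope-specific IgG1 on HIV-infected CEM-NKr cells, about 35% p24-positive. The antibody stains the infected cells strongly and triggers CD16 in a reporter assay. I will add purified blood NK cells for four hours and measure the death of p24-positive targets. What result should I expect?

Poor envelope recognition would be the obvious concern, but the strong staining answers it.

I am pairing a large target with a smaller effector, which can be troublesome if one must surround the other. With primary monocytes, infected CEM-NKr cells can show no phagocytosis, probably because they are too big. Labs disagree about that, so for an uptake assay I would default to primary CD4+ T cells and check the line against them.

My effectors, however, are NK cells, which attach and release their granules across a small patch of contact. Nothing has to be engulfed, so the restriction doesn't apply. I expect killing to rise with dose, though I can't predict how far. I will keep CEM-NKr and run the ordinary titration with irrelevant IgG1 and no-antibody controls.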